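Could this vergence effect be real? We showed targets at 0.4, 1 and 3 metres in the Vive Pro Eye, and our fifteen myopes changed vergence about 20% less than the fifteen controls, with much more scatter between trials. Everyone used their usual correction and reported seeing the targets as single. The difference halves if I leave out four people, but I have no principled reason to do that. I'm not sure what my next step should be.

It could be real, but my first bet is an artefact of spectacles. Minus lenses shrink the tracker's view of the eye and add reflections, which can distort gain and increase scatter. They also reduce the eye rotation needed, by roughly 2.5 to 3% per dioptre, so strong prescriptions can produce a real but purely optical difference, which calibration may partly absorb.

Your next step is to ask all thirty what they wore and their prescription. Plot vergence change against lens power, marking glasses and contacts separately. If contact wearers resemble controls and your four wear strong glasses, eyewear is the likely explanation.

Then check tracking quality and interpupillary distance. Going from 3 to 0.4 metres requires about 7.8° of vergence at a 63 mm IPD, so your effect is only about 1.5°, within reach of this tracker's error. Express each person's change as a fraction of that expected from their IPD, using trial medians from settled fixation with both eyes valid.

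Keep the four in your main analysis. Add a sensitivity analysis using data loss and noise limits applied blind to group, and label it post hoc.

The most decisive test is to bring back five or six myopes in both glasses and contacts, counterbalancing order and recalibrating each time. If the deficit persists in contacts with clean tracking, measure phoria and stereoacuity, since people who suppress one eye also report single vision.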